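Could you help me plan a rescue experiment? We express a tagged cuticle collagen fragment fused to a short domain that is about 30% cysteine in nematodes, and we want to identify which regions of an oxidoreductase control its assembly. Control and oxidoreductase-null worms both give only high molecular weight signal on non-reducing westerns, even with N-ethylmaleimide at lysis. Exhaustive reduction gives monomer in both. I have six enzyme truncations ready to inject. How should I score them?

Your control is already entirely oligomeric, as can happen with that much cysteine, so you have no measurable phenotype to rescue yet. One intermolecular disulfide retains a subunit as effectively as several. Incomplete reduction may distinguish them by releasing weakly tethered subunits sooner.

Hold the injections while you titrate control and null lysates. Keep the thiol block, and try 0, 1, 4, 10 and 30% β-mercaptoethanol in SDS buffer, with matched protein concentration, timing and heating. These doses are unvalidated, and even ordinary reducing buffer may leave plenty of oligomer. Run the genotypes in adjacent lanes, keep the unreduced pair apart, and blot the wells too. Score oligomer/(monomer + dimer + oligomer).

Select a concentration that leaves control worms with clear monomer and oligomer. Confirm that any genotype gap points the same way at other informative doses and survives independent preparations. Only then test the truncations at that concentration, scoring rescue as a return toward the control value. You will be mapping effects on reductant resistance, a proxy for crosslinking.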